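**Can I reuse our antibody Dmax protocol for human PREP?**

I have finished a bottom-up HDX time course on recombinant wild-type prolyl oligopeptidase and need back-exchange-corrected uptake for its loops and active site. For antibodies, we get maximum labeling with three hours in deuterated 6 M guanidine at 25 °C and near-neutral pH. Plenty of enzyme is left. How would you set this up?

Block the active site while the enzyme is still folded, before it meets guanidine. PREP can cleave itself under your conditions, although it ordinarily takes only short peptides. Peptides containing proline or alanine then go missing from Dmax and cannot be individually corrected.

Start with a tight-binding covalent inhibitor at 13-fold molar excess for 30 minutes at 25 °C. That dose is borrowed from native binding work, so test the remaining activity.

Alongside it, run enzyme with vehicle only. The adduct can hide the peptide carrying the catalytic serine, and this tube is your chance to measure it.

Put both through your guanidine incubation with reductant, at the time course's deuterium fraction, and use your usual quench and digestion. Divide each sample mass gain by its Dmax gain and multiply by 100, choosing the inhibited Dmax for cleavage-prone peptides.

The evidence is only qualitative, so inspect your own intensities. Rescue by inhibitor points to self-cleavage, and peptides common to both tubes should agree in centroid. Anything absent from both should be reported as uncorrected uptake.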